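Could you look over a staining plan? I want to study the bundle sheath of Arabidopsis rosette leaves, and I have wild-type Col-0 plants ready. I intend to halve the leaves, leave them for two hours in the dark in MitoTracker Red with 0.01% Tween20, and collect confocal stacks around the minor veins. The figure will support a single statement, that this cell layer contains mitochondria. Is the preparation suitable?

Yes, it is. The time to worry about this preparation is when someone wants a normal mitochondrial length from it. Mitochondria in cut Arabidopsis leaves measure longer after a two-hour MitoTracker Red soak than in unstained leaves carrying a fluorescent reporter, so that job calls for freshly mounted reporter tissue.

Your figure, however, asks only whether mitochondria are present. An elongated mitochondrion in a bundle sheath cell answers that just as well as a short one, whatever made it longer. You have no reason to spend months introducing a reporter.

Stain the leaf halves as you describe, rinse them and mount them. Locate the bundle sheath beside each vein using transmitted light, and take optical sections through those cells. Check that the labelled bodies lie within the cell outlines rather than in the neighbouring mesophyll. View an unstained piece at the same settings so that you can recognise chlorophyll fluorescence, and repeat the observation in several plants. Go ahead with the dye and your wild-type material.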